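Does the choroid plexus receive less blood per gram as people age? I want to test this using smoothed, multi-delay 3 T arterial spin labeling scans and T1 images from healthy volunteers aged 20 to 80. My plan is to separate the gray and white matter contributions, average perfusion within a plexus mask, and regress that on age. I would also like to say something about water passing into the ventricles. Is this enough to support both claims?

Your age slope depends on how you handle cerebrospinal fluid (CSF). A two-tissue fit assigns signal in the ventricles to tissue, and ventricles enlarge with age. Adding CSF lowers plexus estimates by roughly 30% on average.

Put gray matter, white matter and CSF fractions (p) in perfusion space, treating plexus as gray. For every delay, fit the difference signal as ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF by least squares in 5 × 5 in-plane neighborhoods. Calculate perfusion from mGM.

Run the age regression with and without the CSF term. If the answer survives, present the three-compartment version, bearing in mind that segmentation or arterial errors could affect both. If it changes, retain the term, inspect the segmentation, blur the fraction maps to match the images, and publish both. Disagreement alone reveals neither the reason nor the better estimate.

For water transfer, mCSF is unsuitable: it peaks far too soon, probably because it absorbs arterial signal. Acquire a longer scan with echo times around 1.3–1.8 s, or leave that claim out.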